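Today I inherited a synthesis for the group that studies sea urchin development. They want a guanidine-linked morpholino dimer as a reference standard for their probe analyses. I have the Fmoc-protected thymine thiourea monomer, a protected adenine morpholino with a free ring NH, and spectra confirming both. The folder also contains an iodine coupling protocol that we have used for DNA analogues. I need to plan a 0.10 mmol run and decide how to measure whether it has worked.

Most people would copy the DNA analogue protocol, with 2,2,6,6-tetramethylpiperidine (TMP) as base. That works for primary amines, but mine is secondary. TMP is a secondary amine too, and its bulk does not stop it competing with a morpholino NH for the carbodiimide that iodine generates. Its adducts would be my major side products. Trimming the amount to spare Fmoc would still leave it in the flask.

I will use N-ethylmorpholine (NEM) instead, because a tertiary amine cannot give a stable guanidine adduct. I must be generous with it, since a large excess improves the yield without stripping Fmoc. DABCO also works but forms a dark brown precipitate with iodine. The solvent will be dichloromethane alone, as the thymine thiourea will not dissolve in 3:1 acetonitrile/dichloromethane.

1. I will dissolve 0.11 mmol of amine in 2–4 mL of dry dichloromethane.
2. I will add 30 mg of iodine (0.12 mmol).
3. Next comes NEM, 127–253 µL (1–2 mmol).
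4. The thiourea, 0.10 mmol, goes in last.
5. I will stir at room temperature, sample at 15, 30 and 60 minutes, and continue until no thiourea remains.
6. I will evaporate, extract with ethyl acetate, wash with aqueous thiosulfate, concentrate and purify.

Losing the thiourea does not prove that I have the dimer, so I need mass spectra. The product's neutral mass is thiourea plus amine minus 33.99 Da. Water gives the urea at thiourea minus 15.98 Da, and Fmoc loss takes off 222.07 Da. A TMP adduct, at thiourea plus 107.16 Da, should be absent.

The reagents and their order are established, but the amounts, times and wash are only starting points, and the base choice rests on limited evidence. I will first try small runs at about 5, 10 and 20 equivalents of NEM and adopt the loading where the yield levels off.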